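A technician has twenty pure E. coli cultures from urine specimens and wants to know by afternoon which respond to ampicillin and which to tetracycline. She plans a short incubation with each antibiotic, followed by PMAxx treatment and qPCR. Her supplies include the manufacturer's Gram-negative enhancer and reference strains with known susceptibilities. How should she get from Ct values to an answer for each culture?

Begin with what changes Ct. Dye enters permeable cells and, after illumination, prevents their DNA from amplifying. If a fraction f escapes and each cycle doubles the product, then

ΔCt = Ct with dye − Ct without dye ≈ −log₂(f).

Thus ΔCt measures dye access. It indicates susceptibility only if f stays high in exposed resistant cells and falls in exposed susceptible cells.

Ampicillin plus enhancer can break the first requirement, making resistant cells look dead, perhaps through sublethal wall stress. Live and heat-killed controls never meet the drug, so they cannot reveal this. Tetracycline without enhancer can break the second, presumably because halting translation leaves membranes intact.

It follows that each drug needs its own calibration. Hold resistant and susceptible references (10^7 CFU/mL, 37°C, 30 minutes) with and without 16 µg/mL ampicillin or 8 µg/mL tetracycline. Compare no dye, 25 µM PMAxx, and PMAxx plus 1× enhancer, using 10 minutes of darkness and 10 of light on ice. Choose whichever gives exposed resistant cells a live-like ΔCt and susceptible cells a clearly larger one, probably dye alone for ampicillin and added enhancer for tetracycline.

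Both exposed references must pass in every run. Supporting evidence is limited, so calls remain presumptive until checked against broth microdilution.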